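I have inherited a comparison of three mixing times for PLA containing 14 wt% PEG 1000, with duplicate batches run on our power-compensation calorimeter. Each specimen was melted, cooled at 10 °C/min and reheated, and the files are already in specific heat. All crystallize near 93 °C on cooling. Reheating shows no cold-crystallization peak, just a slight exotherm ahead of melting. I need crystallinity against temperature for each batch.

Which crystal form am I dividing by? Neat PLA would give α′ at 93 °C, but PEG lets α grow that low. The slight exotherm cannot settle it, because a little α′ can accumulate unnoticed during reheating and then convert. Calling everything α′ would inflate the cooling values by roughly 30%, so I will assign α to cooling and α′ only to later gains.

My calibration, in J/g with T in °C, is Δhα = 45.7 + 0.74T − 0.0011T² and Δhα′ = Δhα − 24.8.

First I integrate the excess over the blend's liquid heat capacity, from the melt to each temperature, and divide by the actual PLA fraction, since PEG can exude. That gives H(T), which must agree between runs just above the glass transition. The cooling maximum of H/Δhα is Xα. For reheating, I hold that fixed and add (H − XαΔhα)/Δhα′, switching to H/Δhα above the exotherm.

Diffraction support for this assignment is narrow. I will label it an assumption and request an X-ray pattern of a cooled specimen.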